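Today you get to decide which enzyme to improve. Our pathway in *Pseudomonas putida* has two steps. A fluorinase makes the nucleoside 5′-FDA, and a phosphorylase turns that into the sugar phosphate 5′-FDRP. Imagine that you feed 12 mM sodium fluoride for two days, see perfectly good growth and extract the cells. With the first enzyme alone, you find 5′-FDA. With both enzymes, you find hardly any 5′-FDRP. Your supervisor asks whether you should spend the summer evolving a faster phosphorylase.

Before you give up your summer, ask what happened to the liquid above the pellet. In this organism, after this treatment, that is where you should expect most of the 5′-FDRP.

You may object that phosphates are charged and stay inside. They do cross an intact bilayer poorly. But fluoride can damage membranes, and a growth curve will not warn you, because leaky cells still scatter light while their neighbors keep dividing. Whatever gets out has two days to collect. Finding the precursor inside tells you nothing about the product, since each compound has to be located separately.

So set up the cultures again. Take samples before the fluoride, then at around 2, 24 and 48 hours. Each time, keep three tubes, holding the medium, the wash and the cells. Measure both compounds in all three, with standards that go below one micromolar. Add a known amount to spare samples before workup, especially the pellets, to learn what fraction survives.

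Now multiply each concentration by its volume, divide by that recovery, and scale to the same culture volume. Add the three amounts and divide by dry weight. That is your production. Medium over the three-part sum is your extracellular share. If the pellet is too low to quantify, use the quantification limit and say "at least."

Then look at the membranes. After a day, apply propidium iodide to producers and nonproducers grown with NaF, equal NaCl or neither, and divide fluorescence by density. If only NaF raises it, suspect fluoride. Follow a cytoplasmic marker too. A matching share outside suggests lysis, while a much larger product share could mean leakage, export or breakdown inside. The exit route remains unsettled, so don't extend this to every sugar phosphate.

Finally, answer your supervisor. If precursor piles up while total product stays low, the phosphorylase deserves attention. If precursor is scarce and product builds in the medium, that enzyme has been working all along.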